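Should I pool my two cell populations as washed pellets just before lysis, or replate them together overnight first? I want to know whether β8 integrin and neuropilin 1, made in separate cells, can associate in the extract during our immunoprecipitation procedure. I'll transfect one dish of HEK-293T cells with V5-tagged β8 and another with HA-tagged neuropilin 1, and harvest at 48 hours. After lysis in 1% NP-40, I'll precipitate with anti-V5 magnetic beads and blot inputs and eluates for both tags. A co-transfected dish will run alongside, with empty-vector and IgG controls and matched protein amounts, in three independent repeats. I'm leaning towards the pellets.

An HA band in the anti-V5 eluate from pooled pellets would mean that neuropilin 1 came down with β8 although the two were never made in the same cell. Washed pellets combined just before lysis have very little opportunity to form contacts, so the extract is the plausible meeting place. Neuropilin 1 could give the same band by sticking to beads or antibody, but the IgG and empty-vector controls address that. The two proteins might also be linked by a third protein or share a detergent-resistant membrane fragment. That would matter for a claim of direct binding, but it still counts as association arising during your procedure.

The same band after overnight replating would be harder to read. Both are surface proteins, and neighbouring cells would have hours to bring them together across cell contacts. Complexes formed that way could survive NP-40 and look exactly like complexes formed after lysis. Replating would also give the mixed cells a handling step that the co-transfected dish has not had.

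A blank HA lane from the pellets could reflect poor expression, poor solubilization or failed capture. Blotting inputs and eluates for both tags would expose each of these, and a band from the co-transfected dish would show that the procedure can preserve and detect the complex. Pooling does dilute each protein with material from cells that lack it, but the inputs will show how far the levels differ, so you can read the eluates against them. Nor is β8 likely to be stranded without its partner subunit in one condition alone, since it draws on the same endogenous αv in both. With comparable inputs, a consistent blank across three repeats would mean no detectable association in the extract under these conditions.

Pool the washed pellets just before lysis and run the experiment as you have designed it.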